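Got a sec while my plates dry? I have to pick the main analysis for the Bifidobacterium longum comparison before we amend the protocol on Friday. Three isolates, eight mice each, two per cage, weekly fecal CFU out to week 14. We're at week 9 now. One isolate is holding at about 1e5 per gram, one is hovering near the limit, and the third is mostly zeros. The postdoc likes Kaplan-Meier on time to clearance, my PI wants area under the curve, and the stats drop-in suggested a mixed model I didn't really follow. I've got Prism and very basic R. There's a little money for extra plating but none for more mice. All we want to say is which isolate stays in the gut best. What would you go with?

I'd go with area under the curve for shedding, since it captures level and duration and is easy in Prism. But to say which isolate stays in the gut, add a week 14 necropsy to the amendment. Mice with negative pellets may still carry it, and only plating will tell for your isolates.

- Keep every mouse to week 14. Take a final pellet, then plate proximal small intestine, ileum, cecum and colon contents separately. Compare CFU/g by segment (Kruskal-Wallis and Dunn's), reporting fractions positive and detection limits.
- Calculate each mouse's AUC from log10 CFU/g, setting zeros to half the detection limit. Check that using the full limit gives the same conclusion.
- Average cagemates, since they swap bacteria, giving n = 4 per isolate. For AUC, run Welch's ANOVA with Dunnett's T3 comparisons and report confidence intervals.
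- Spend the money on the segments first, then on plating more of the least diluted fecal homogenate, keeping the original limit for the AUC and reporting extra detections separately.

Kaplan-Meier suits a clear, permanent end to shedding, but your borderline isolate will flicker. A mixed model is better if many samples are missing, though you'd need help handling the zeros.

State in the amendment that you chose after seeing data through week 9.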